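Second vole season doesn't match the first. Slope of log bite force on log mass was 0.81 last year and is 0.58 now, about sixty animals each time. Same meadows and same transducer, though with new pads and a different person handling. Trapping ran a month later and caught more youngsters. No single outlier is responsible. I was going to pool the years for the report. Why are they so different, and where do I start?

My best bet is the change in age mix. Young and adult voles needn't fall on one line, and youngsters that bite hard for their mass lift the light end and flatten the slope. Pregnant or fat adults flatten it further by adding mass without muscle.

Next I'd suspect the pads, since a different thickness changes gape and a different softness changes how willingly animals bite. The new handler may also be getting less effort from large voles. A simple calibration factor would shift only the intercept.

Start by plotting both years together and testing the year by mass interaction, because with noisy bites and a narrow mass range this gap could be sampling error. Then refit using nonpregnant adults over the shared mass range, and try head size instead of mass if you have it. If the estimates converge, sample composition is the likely explanation. If they don't, load the transducer with known weights through both sets of pads, then test a dozen voles of varied size with each pad and handler combination, in random order.

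You can still pool if including age, sex and year leaves similar slopes. Otherwise, report both and say that season, pads and handler changed together.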